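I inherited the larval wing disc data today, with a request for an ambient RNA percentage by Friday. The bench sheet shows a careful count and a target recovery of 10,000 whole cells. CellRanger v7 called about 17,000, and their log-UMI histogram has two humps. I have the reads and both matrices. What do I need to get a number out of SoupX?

I should rerun CellRanger with `--force-cells=12000`, a fifth above target, before estimating anything. The lower hump is probably mostly empty droplets, and treating those as cells could exaggerate contamination severalfold. I want a remnant of that hump as reassurance that the good cells are all included. Otherwise I'll try 14,000.

Then I'll drop barcodes below this library's valley, unless they have their own markers, and recluster for SoupX, leaving the raw matrix whole. The margin is only a starting guess, so I'll report the percentage once adjacent caps agree.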